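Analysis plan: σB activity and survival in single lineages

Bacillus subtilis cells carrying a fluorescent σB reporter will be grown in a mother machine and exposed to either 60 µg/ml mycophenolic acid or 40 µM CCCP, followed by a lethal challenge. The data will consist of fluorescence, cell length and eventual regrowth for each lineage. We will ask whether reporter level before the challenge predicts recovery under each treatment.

Each compound will have its own scoring window, because a shared early frame would miss mycophenolic acid induction. That response takes roughly 190 minutes to reach half-maximum and persists, whereas CCCP takes roughly 20 minutes and fades.

Since these estimates may not transfer between setups, stressor-only pilots will fix the schedule. Mycophenolic acid will be followed for at least 10 hours, and the challenge placed where (mean − baseline)/(maximum − baseline) remains above 0.9, provisionally 6–8 hours after arrival. We will average each lineage's final five pre-challenge plateau frames and subtract its baseline. CCCP will be scored at its brief peak.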